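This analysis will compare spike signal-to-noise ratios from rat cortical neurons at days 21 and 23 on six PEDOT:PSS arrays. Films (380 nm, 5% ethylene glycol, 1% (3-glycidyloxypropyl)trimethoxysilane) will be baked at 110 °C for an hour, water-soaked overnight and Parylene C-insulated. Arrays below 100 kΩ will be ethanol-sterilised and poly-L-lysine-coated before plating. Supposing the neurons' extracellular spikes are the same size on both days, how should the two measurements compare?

With spike size fixed, the ratio can only move if the noise changes or the electrode passes less of the signal. The obvious candidate is ageing in culture, since PEDOT:PSS can swell, lose PSS, delaminate or collect protein, all of which can raise impedance.

The timing argues against a meaningful change, though. Your silane crosslinker and hour-long bake stabilise the film and its adhesion, and the overnight soak removes most loose material and gets the initial swelling over with. Ethanol and poly-L-lysine act before either measurement, and protein adsorption largely levels off within hours to days. Three weeks of exposure is therefore common to both recordings, and only the last 48 hours separates them. Even if impedance doubled steadily over the first 21 days, two more days would add only about 5%.

As a rough estimate, treating a full 100 kΩ as resistive over a 5 kHz bandwidth gives about 3 µV of thermal noise, comparable to a few microvolts from the amplifier and background activity. Thermal noise scales with the square root of resistance, so that 5% rise adds at most about 2.5% to the noise. Losing 20% of your signal-to-noise ratio would require resistance to rise by over half in two days, and more once other noise is included. Signal attenuation should also be small with a typical amplifier input impedance of ten megohms or more. An occasional electrode might fail through delamination or an insulation leak, but that would appear as an isolated, abrupt change.

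You should see essentially the same signal-to-noise ratio on days 21 and 23, with ordinary session-to-session scatter. Compare the same electrodes using the same filters, temperature and time since feeding, and estimate noise from spike-free stretches. Agreement would show stable recording over that interval, although it wouldn't show that the films are unchanged since fabrication.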